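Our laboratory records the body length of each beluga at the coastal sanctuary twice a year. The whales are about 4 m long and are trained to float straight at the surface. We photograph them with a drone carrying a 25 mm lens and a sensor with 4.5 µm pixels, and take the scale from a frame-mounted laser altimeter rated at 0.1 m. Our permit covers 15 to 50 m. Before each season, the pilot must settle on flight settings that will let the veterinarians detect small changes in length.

1. Plan provisionally for 45 m. Length is pixel count × pixel pitch × height / focal length, so it inherits the percentage error in height. Tilt and unreliable reflections can turn a rated 0.1 m into an effective 0.3–0.4 m, which dominates low-level measurements of straight whales. Expect two to three times better precision than at 16 m, with about the same bias.

2. Photograph a measured 4 m floating pole at 16, 30, 40 and 50 m, making several separate hovers at each. A burst from one hover can hide height error because its frames share similar conditions.

3. Calibrate the lens, correct ranges for tilt and smooth false readings from the log. The laser leans with the aircraft, and distortion or a bad return will alter the scale.

4. Calculate the mean and standard deviation of relative error at every height. Both are needed because a good average can conceal poor repeatability.

5. Mark the same images repeatedly to find the marking error k in pixels. This isolates the error that grows as you climb.

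6. Fit CV² = (s/H)² + (kpH/(fL))² + c², where CV is relative standard deviation, H is height, p is pixel pitch in the recording mode, f is focal length and L is target length. Use metres throughout. Estimate effective height error s and height-independent variation c from the data, because the figures in step 1 are inferred from a few dolphins at one site.

7. Fly near H = √(Lfs/(kp)), which balances height and marking errors, but stay within the permitted and tested range. With s = 0.35 m and k = 2, it gives 62 m, so use 50 m. Substituting the rating would give only 33 m.

8. Verify bias, spread and landmark visibility on fresh flights, including flights over the whales, because a pole is easier to mark. Do not assume the same benefit for surfacing animals, whose arching adds error that climbing cannot remove.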